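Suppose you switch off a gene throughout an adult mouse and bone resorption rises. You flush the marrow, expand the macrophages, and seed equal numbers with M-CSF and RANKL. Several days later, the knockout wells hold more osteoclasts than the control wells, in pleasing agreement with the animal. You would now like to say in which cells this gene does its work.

A quick verdict of "cell autonomous" could put the gene's action in the wrong cell altogether. Your macrophages came out of a mutant body, where abnormal cytokines, hormones or stroma may have primed them or shifted the mix of precursors. Defined medium does not wipe that away. You can get the full phenotype even when losing the gene in the macrophage itself does nothing detectable, and every extra mouse will repeat the error.

So move the deletion into the dish. Take floxed CreERt2 animals and Cre-negative littermates that have never seen tamoxifen, and prepare macrophages. Give half of each preparation vehicle and half 4-hydroxytamoxifen, beginning at 300 nM for 72 hours and tuning for deletion and survival. Demonstrate target loss by genomic qPCR or immunoblot, because reporters may recombine more readily than your gene.

Now add RANKL, including a dose below saturation, and keep some wells on M-CSF alone. Score TRAP-positive multinucleated cells, TRAP in the medium and hydroxyapatite resorption. Work out treated minus vehicle for each genotype, then take the Cre-negative answer away from the Cre-positive answer. Compare that estimate and its confidence interval with your original effect.

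Did the phenotype come back? Then you have support for an intrinsic role. Was it clearly missing despite good deletion? Then suspect other cells, and look for them with lineage-restricted Cre lines. Remove paralogues together before you write off the family, and do not substitute an inhibitor, which may hit something else, such as the M-CSF receptor.

We know this problem from one kinase family in mice, so its frequency is uncertain. The dish can also miss roles in earlier progenitors or roles needing absent signals. But until you run the test, claim only greater osteoclast-forming capacity, and say that its source is unresolved.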